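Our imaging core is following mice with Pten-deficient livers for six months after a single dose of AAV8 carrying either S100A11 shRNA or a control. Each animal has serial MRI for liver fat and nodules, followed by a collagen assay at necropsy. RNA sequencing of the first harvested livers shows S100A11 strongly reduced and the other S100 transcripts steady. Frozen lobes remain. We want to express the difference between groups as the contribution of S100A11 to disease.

An MRI signal reflects tissue shaped by proteins, whereas sequencing counts transcripts. At steady state,

protein = mRNA × translation rate per transcript ÷ degradation rate constant.

Steady counts therefore cannot guarantee steady protein. Prolonged S100A11 knockdown can partly deplete hepatic S100A10 protein while sparing its message, and brief cultures can miss this too. The scans may thus reflect two losses.

To find out, blot both proteins with paralog-specific antibodies in the sequenced livers and again at the endpoint. Divide each loading-normalized signal by the control mean.

If S100A10 is down, work through its effects. Its loss reduces fibrosis, so the collagen benefit may be inflated. It promotes tumors in fatty liver, so nodule counts may hide protection. Laboratories disagree about its effect on fat, so scan an S100A10-only knockdown group, ideally equally depleted, to learn the direction in your mice.

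These effects need not add, so test attribution by restoring S100A10 instead of subtracting curves. Evidence for the depletion is thin, and it may not occur everywhere. Until S100A10 proves preserved or is restored, credit differences to the treatment.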